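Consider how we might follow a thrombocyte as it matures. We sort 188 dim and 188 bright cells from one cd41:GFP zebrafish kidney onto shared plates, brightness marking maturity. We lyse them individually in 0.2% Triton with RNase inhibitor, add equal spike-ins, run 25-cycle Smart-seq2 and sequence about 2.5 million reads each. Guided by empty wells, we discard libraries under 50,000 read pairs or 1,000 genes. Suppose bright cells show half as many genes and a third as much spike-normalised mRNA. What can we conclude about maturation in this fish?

Equal spike-ins give us a common yardstick for mRNA per cell, and shared plates expose both groups to the same handling. At 2.5 million reads, sequencing depth is unlikely to explain a twofold gap in genes detected. Could our 1,000-gene cutoff have created the difference? It would preferentially remove the cells poorest in RNA, here mainly bright ones, raising that group's average and narrowing the gap. Some of the undetected genes may simply have become too scarce to capture, which also fits a shrinking transcript pool. We conclude that, in this fish, thrombocyte maturation is accompanied by a fall to roughly a third as much mRNA and half as many detectably expressed genes.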